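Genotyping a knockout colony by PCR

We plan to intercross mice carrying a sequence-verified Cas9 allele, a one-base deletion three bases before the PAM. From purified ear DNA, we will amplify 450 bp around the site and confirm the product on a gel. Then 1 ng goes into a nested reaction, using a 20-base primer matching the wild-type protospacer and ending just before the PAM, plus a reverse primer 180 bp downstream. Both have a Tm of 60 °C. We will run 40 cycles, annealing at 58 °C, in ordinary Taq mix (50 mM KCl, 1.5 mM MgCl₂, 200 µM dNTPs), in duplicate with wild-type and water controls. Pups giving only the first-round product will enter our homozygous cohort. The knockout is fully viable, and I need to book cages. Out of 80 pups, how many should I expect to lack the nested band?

About 20 of your 80 pups should be homozygous, given full viability, but they will only lack the band if the wild-type primer fails almost completely on the deleted allele.

That is unlikely here. Roughly the first 17 bases still pair perfectly, so the primer should anneal at 58 °C. Its last few bases can then either sit mismatched or pair by looping out one base, and if the deletion lies in a run of identical bases there may be hardly any mismatch. Taq lacks proofreading, so it will not trim the end to fit, but it does extend imperfect ends at a reduced rate.

Your input makes that reduced rate sufficient. One nanogram of a 450 bp product is about two billion molecules. Even if only one in ten thousand were primed per cycle, you would make about 200,000 new strands in the first cycle. Those strands carry the primer's wild-type sequence, so the tube now contains a second kind of template whose copies match perfectly and amplify at full efficiency. That is what ends up on the gel. A true wild-type sample should be visible within about ten cycles, and a homozygote lagging by ten or even twenty cycles would still reach the plateau by 40.

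Your controls would not reveal this. Wild type should be positive, water should be negative, and the duplicates should agree. Confirming the first-round product rules out failed DNA preparation, but says nothing about discrimination between alleles.

I would expect close to none of the 80 to lack the nested band, with the homozygotes scored as carrying a wild-type allele. Results differ between labs on how readily small-indel alleles amplify in ordinary Taq mix, and the exact sequence affects how much the primer is slowed, but with this much template and this many cycles I am quite confident.

Book cages for about 20 homozygotes, allowing for roughly 12 to 28 by chance, and replace the nested reaction with Sanger sequencing of the 450 bp product. Homozygotes will give a clean trace missing one base, while heterozygotes will give double peaks from the deletion onward.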